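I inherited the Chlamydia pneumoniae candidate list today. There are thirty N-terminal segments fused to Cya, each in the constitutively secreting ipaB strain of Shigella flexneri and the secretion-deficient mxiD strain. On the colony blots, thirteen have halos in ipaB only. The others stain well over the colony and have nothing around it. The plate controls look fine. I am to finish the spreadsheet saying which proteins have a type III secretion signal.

I can enter "signal" for the thirteen. It is tempting to mark the rest negative, but a secreted fusion can fail to make a halo even with good expression and working controls. In a list rich in real substrates, plates may miss roughly a third of the signals. Mine may hide fewer, and I will only know by testing every remaining fusion in liquid, however blank its surroundings look.

First I will grow both strains to exponential phase for each construct and separate pellet from supernatant. I will concentrate the supernatant about 25-fold relative to the pellet and immunoblot both for Cya.

Then I will reprobe for every construct. The cAMP receptor protein must stay in the pellet to exclude lysis, and IpaD must reach the ipaB supernatant to show that this transformant secretes.

A visible band will not be enough, because concentration can reveal a trace of any very abundant fusion. From unsaturated supernatant and pellet intensities, S and P, I will calculate the secreted fraction as (S/c)/(S/c + P). Here c is the culture volume represented in the supernatant lane divided by that in the pellet lane. There is no validated cutoff, so I need known secreted and non-secreted fusions alongside. Fusions from cytosolic chlamydial proteins will check for false positives.

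A clear share released by ipaB alone means "signal". An expressed fusion that is absent from the supernatant, or gives just a trace despite very high expression, means "no signal". Failed expression, a failed control or release by mxiD leaves it unresolved. Each row will name its assay.

For the remaining negatives, I will recheck start codons and compare orthologs, remembering that a fusion can also present a real signal poorly. Prediction software misses too much to spare me this work. Even my positives will show only recognition by Shigella, with host delivery still untested.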